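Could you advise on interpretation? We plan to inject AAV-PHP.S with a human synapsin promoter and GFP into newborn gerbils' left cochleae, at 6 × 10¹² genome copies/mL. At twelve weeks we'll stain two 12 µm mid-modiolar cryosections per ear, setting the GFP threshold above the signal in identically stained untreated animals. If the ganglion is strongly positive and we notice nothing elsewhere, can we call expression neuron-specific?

Many would ask about autofluorescence, but your untreated animals take care of that.

I would look instead at a claim of exclusivity that rests on a trusted label and very little sampling of anything else. Labels often turn out to be shared by cells that their first users never examined. In retinal cultures after interrupted blood flow, for instance, some migrating support cells carry the standard neuronal stain and can be measured as regrowing axons.

Your trusted label is the promoter, and the neglected cells are inner hair cells. Each thin section crosses their row, leaving few to inspect. Noticing nothing would be weak evidence, and you might later attribute hair cell effects to neurons.

In fact, with your vector, dose and injection age, expect roughly four in five inner hair cells to be labelled. The promoter does not exclude them even though they lack synapsin, perhaps because of the high local dose. Your result would establish only that neurons express GFP. To measure specificity, cut 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn with both the hair cell row and its neurons. Incubate for 72 hours at 4°C with antibodies to GFP (1:500), calretinin (1:500) and parvalbumin (1:200), apply secondaries, clear, and count both cell types in confocal stacks.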